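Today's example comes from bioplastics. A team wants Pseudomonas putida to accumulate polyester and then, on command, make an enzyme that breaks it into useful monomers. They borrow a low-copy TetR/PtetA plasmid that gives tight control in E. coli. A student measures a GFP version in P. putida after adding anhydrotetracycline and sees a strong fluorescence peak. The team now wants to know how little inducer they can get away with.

A fluorescence peak arises as cells pass one at a time through a laser. Each cell's signal combines its own autofluorescence, any GFP it would have made anyway, and any GFP made in response to inducer. A bright induced sample cannot tell you how much each contributed.

You might assume that the second contribution is small and start lowering the dose. Yet a cassette that is tight in E. coli can run almost flat out in P. putida with nothing added. Low copy number is no guarantee. For TetR/PtetA on pSEVA221 in an EM42-derived strain, expect roughly 1-fold induction, which leaves no dose response to tune.

Nobody knows why, and that expectation has no known independent confirmation. Results differ among laboratories, and other Tet designs, including some bearing this very name, do switch in this species. You have to measure yours.

Begin by making sure GFP sits in precisely the cassette and backbone that will carry the enzyme. Next, grow it in both E. coli and P. putida, alongside each host carrying empty vector. Split the cultures between zero and full inducer, say 0.5 µM, and run cytometry at zero, one and two hours.

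Now take the medians. Fold induction is (induced − empty)/(uninduced − empty), using the matching host and time. Look at the histograms too. If induced and uninduced peaks separate, go on and titrate. If they coincide well above the empty vector, with a ratio near one, expression is constitutive. The E. coli samples show whether the construct and inducer stock are sound.

Then consider the purpose. This team needs a delay, since early enzyme could degrade the polyester as it forms. A constitutive result therefore means changing or retuning the regulator and testing again. Finally, check any additional switch by what it actually does, with and without its own inducer.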